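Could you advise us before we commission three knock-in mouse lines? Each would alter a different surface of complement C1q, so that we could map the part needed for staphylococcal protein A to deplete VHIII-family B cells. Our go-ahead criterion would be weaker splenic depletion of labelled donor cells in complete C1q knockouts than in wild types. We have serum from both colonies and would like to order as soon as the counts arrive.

Compare the colonies' IgG before ordering anything, using immunoassays for amount, subclass and protein A binding. Depletion depends on those antibodies. Your criterion is too easily met, because C1q knockouts are poor responders whose depletion roughly doubles, to normal, once they receive human IgG. There may be no essential surface to map.

If the sera differ, run protein A and vehicle arms in each genotype, with and without 1 mg of intraperitoneal human polyclonal IgG given 24 hours before cell transfer. Never substitute monoclonal VHIII-family IgG2a, given the danger of rapidly lethal challenge. Wait four hours after transfer, inject 1 mg of endotoxin-free protein A intraperitoneally, and count splenic targets three days later. Express each result as 1 − (treated recovery / mean recovery in its vehicle arm).

If the knockouts draw level, C1q is unnecessary with this IgG, although a role without it remains possible. Shelve the order in that case. If the sera match or the deficit persists, test purified C1q add-back, and commission the lines only if it restores depletion.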